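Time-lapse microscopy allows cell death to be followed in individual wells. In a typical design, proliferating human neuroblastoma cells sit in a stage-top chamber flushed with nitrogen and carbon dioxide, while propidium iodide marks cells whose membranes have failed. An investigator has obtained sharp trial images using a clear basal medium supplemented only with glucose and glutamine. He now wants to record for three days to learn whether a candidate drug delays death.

The imaging medium should contain the full 10% fetal calf serum used for growth. Basal medium gives cleaner pictures, but the cells may scarcely die in it. Whatever the detector, injury appears to depend on ATP use outrunning glycolysis, and withdrawing serum reduces one of the main uses, protein synthesis.

Hold complete imaging medium under 95% N₂/5% CO₂ for about 15 hours. Apply it to unstarved cultures with dye and drug or vehicle as hypoxia begins. Correct fluorescence against cell-free wells, and score death as 100 × dye-positive cells/total cells within each condition.

Support for this serum dependence is limited to one line, and serum reduction worsens hypoxic death in certain non-neuronal cancers. First image your own cells with and without serum at both oxygen levels, scoring at 24, 48 and 72 hours, and adopt a window in which death is substantial but incomplete.

Expect translation inhibitors to preserve the cells. Cycloheximide at 5 µg/mL therefore serves as a reference protectant, and any drug that delays dye entry should be tested for effects on protein synthesis.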